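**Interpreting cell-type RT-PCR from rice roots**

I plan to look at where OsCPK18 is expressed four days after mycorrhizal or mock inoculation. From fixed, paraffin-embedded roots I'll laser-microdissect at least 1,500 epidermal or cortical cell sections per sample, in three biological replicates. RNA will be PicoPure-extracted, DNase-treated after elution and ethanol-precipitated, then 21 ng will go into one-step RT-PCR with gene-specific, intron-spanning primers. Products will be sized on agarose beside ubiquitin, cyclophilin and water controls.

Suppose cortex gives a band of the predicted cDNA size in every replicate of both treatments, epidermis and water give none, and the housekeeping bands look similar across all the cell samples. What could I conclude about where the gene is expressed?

Let's start with what could make that cortical band. We collect nuclei along with cytoplasm, so genomic DNA could come through, and a water control would not reveal it. To mislead us, however, it would have to survive DNase and give a product of the spliced size. With intron-spanning primers, genomic DNA gives a larger product or none. We would need something like an intronless copy matching both primers, plus carryover into every cortical sample and no epidermal sample. That combination is very unlikely, so we can take the band as spliced transcript.

Next we ask whether the epidermal blanks could reflect poor RNA. Fixation fragments RNA, and small pellets are easily lost during precipitation. But we load the same 21 ng, and both housekeeping genes amplify similarly across samples, which argues against gross loss, degradation or inhibition. Those abundant transcripts may reach a plateau and conceal modest differences, but such differences would mainly matter for a target near the detection limit. There we would expect patchy results, whereas we have six cortical positives and six epidermal negatives.

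Finally, we look across treatments. The mock cortex is positive too, so expression there does not require the fungus. An endpoint band in both treatments leaves open whether inoculation changes the amount.

We can therefore conclude that, at four days, OsCPK18 is expressed in the cortex of both mock and inoculated roots and is undetectable in the epidermis under these conditions. Of the two cell types sampled, expression is preferentially cortical, and inoculation does not detectably change that distribution. This allows for trace epidermal expression and says nothing about unsampled tissues such as the stele.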